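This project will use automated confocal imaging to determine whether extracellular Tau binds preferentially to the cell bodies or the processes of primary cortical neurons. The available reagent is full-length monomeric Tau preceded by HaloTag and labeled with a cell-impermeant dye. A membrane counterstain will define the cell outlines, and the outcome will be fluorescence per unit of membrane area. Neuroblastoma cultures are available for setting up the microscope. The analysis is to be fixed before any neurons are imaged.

Probe qualification will precede all regional comparisons. A large protein on Tau's N-terminus can suppress surface binding entirely while leaving the heparin-binding repeats intact, seemingly by occluding an N-terminal binding region. Dark membranes would then say nothing about where native Tau binds. Tau with C-terminal HaloTag will therefore be made as the preferred probe. This concern is extrapolated from APEX2 in a single cell line, so we will test it directly.

Neuroblastoma cells will receive each orientation or HaloTag alone at identical molar doses bracketing 200 nM. Incubations will last 30 minutes at 4 °C without serum and end with cold washes. Intensities will be adjusted for dye labeling efficiency, and net binding will be defined as fusion intensity minus HaloTag intensity at the same dose.

A probe will qualify only if net binding increases with concentration. A single flat orientation will be excluded as suspected tag interference. Two flat orientations will trigger an assay with untagged Tau. Cell bodies and processes will be compared only with a qualified probe.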